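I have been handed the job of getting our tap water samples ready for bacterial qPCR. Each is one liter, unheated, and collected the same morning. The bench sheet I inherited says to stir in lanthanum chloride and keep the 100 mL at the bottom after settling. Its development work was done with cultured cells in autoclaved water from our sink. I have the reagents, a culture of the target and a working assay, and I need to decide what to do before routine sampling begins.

The word "autoclaved" bothers me. Lanthanum can collect cells well in that water and fail completely in the same supply untreated, so following the sheet could just give me 100 mL of unconcentrated sample. Shifting the pH within 7 to 9 would not rescue it. Adding bicarbonate can, probably by supplying alkalinity, though the mechanism is not settled.

I will pilot it this way.

1. I will spike non-autoclaved liters with about 10⁶-10⁷ CFU each, so that both phases should be measurable.
2. I will dissolve sodium bicarbonate in replicate bottles to 0, 10 and 20 mM. The last, 1.68 g per liter, is my intended working dose. I cannot assume that less than 10 mM would do.
3. After that, I will add 2 mL of 100 mM LaCl₃ per liter, giving 0.2 mM.
4. I will mix for 20 minutes and allow 60 minutes for settling.
5. I will gently remove the top 90%, save an aliquot, and homogenize the floc phase before sampling it.
6. I will measure target concentration (C) and volume (V) for each phase and calculate efficiency (%) = 100 × C_floc × V_floc / (C_floc × V_floc + C_supernatant × V_supernatant).

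Since I keep 10% of the volume, an answer near 10% means failure, even with visible flocs. I want more than 60%. A negative qPCR in either phase leaves efficiency undetermined, and I would repeat with a larger spike.

That ratio only tells me where the target went. To report original cell numbers, I also need overall recovery against a directly extracted spike, measured anew for every species because capture differs among them.

The support for this recipe is thin, so another supply or a bigger bottle will need its own check. If capture stays poor, I will put these liters through membrane filters instead.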